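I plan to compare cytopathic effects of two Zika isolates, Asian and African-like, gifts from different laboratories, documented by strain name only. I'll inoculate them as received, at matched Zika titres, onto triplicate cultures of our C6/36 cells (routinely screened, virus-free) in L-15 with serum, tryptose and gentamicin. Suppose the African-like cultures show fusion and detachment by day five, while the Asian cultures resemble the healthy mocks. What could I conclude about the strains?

If the conclusion that the African-like strain is more cytopathic proved wrong, the likeliest fault would lie in the inoculum. Screening covers the recipient cells, mocks cover the medium and handling, and matched titres count only Zika. All three replicates would inherit anything else in the donated tube, and gentamicin would not remove a virus.

That gap is substantial here. Zika stocks are often grown in mosquito cells, which can carry unnoticed insect-specific viruses, and these stocks have different, undocumented histories. Such passengers escape both Zika-specific PCR and titration on vertebrate cells. C6/36 cells have defective antiviral RNA interference and are highly permissive, so even a small carryover could spread within five days. Several insect viruses cause precisely this fusion or detachment, whereas Zika often replicates in these cells with little visible damage. A real strain difference remains possible, but a passenger could explain the entire effect and is a leading suspect.

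The result would show only that the African-like preparation is more cytopathic, without establishing a difference between the Zika strains. Both stocks and the affected cultures should undergo unbiased sequencing covering RNA and DNA viruses, and their passage histories should be requested. Zika growth should also be confirmed in the healthy-looking cultures. Fusion that persists after verified Zika-specific neutralisation would implicate another agent, while reproduction with an authenticated, contaminant-free stock would support a property of the isolate itself.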